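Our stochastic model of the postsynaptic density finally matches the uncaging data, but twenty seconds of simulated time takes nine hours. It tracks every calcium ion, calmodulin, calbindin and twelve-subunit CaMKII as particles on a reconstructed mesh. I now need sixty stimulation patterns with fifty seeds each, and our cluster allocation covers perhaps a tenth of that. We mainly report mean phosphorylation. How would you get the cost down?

I'd run the sweep with a cheaper model and keep the particle model as its reference. Calcium and calbindin probably account for most of the cost, so solve them deterministically, including buffering by calmodulin, and use the local calcium to drive stochastic calmodulin and twelve-subunit CaMKII in NFsim or a similar simulator. That preserves neighbour-dependent phosphorylation. Keep calmodulin's lobe kinetics and partly loaded kinase-bound states, since brief transients rarely fill both lobes together and calculating fully loaded calmodulin at equilibrium can greatly overestimate phosphorylation.

The main risk is averaging away fluctuations, which changes even the mean because activation is nonlinear. Keep stochastic channel openings, and use a few concentric compartments if the kinase sits close to the receptors. Validate against ten full runs for each of six patterns, including the weakest and strongest. That costs 540 hours of your roughly 2,700.

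Before rewriting anything, though, check the variance between your existing seeds. With a coefficient of variation of 10%, five seeds give a standard error under 5%, and seed reduction alone just fits your allocation. At 30%, you would need 36 seeds for 5%, and the reduced model earns its keep.

If it fails validation, run three or four full seeds per pattern and fit a smooth response across stimulus parameters. You can also start from equilibrated checkpoints and hand over to a well-mixed model once calcium returns to baseline, which saves a lot if most of the twenty seconds is decay.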